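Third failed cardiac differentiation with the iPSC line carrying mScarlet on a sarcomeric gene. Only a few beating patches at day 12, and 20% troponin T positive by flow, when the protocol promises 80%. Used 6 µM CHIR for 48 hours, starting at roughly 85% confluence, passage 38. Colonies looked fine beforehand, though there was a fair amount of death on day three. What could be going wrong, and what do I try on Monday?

Most likely the CHIR exposure is wrong for this line at that density. The window is narrow and can shift between a parent and its edited clone. Some death on day three is normal, but substantial loss followed by patchy beating suggests that 6 µM for 48 hours is too harsh.

On Monday, seed a small grid in 12-well plates, with ROCK inhibitor for the first day. Try 3, 4, 5, 6 and 8 µM CHIR for 48 hours at two densities, aiming for about 70% and 95% confluence at induction. Count the cells so you can reproduce the winner, and run the parent alongside if you have it. Use fresh CHIR and keep medium volumes and change times exact, since both affect exposure.

The next suspect is the medium or Wnt inhibition step. Assuming a standard RPMI/B27 protocol, confirm that the B27 is insulin-free until about day seven, because early insulin suppresses cardiac specification. Add fresh 5 µM IWP2 or 2 µM Wnt-C59 for 48 hours, starting on day two or three as your protocol specifies. Spare wells stained for Brachyury around day two will help separate the causes. Weak staining points to CHIR or the starting cells, while widespread staining followed by little troponin points to excess CHIR or mistimed inhibition.

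If the parent works and your clone fails throughout, suspect the clone. Passage 38 is not inherently too old, but abnormalities such as 20q11.21 gain can hide in good-looking colonies. Thaw an earlier vial on Monday as insurance, and get a copy number test if the grid fails. The tag could also impair sarcomeres, although that would explain poor beating better than low troponin positivity. A second clone failing the same way would implicate it.

If you need cells soon, four days in glucose-free medium with 4 mM lactate, starting around day 12, can enrich a poor batch considerably, though the yield will be small.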